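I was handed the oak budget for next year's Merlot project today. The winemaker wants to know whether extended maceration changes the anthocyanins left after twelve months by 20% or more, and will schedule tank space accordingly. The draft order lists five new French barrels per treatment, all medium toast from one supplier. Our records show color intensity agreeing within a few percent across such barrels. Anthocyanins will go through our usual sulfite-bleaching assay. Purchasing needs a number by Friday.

I am tempted to borrow the spread from those color records, but anthocyanins need their own coefficient of variation (CV). Our assay subtracts scaled sulfite-resistant color from total pigment, and after a year the remainder may be small and erratic. Its CV among matched barrels can reach 30–50%, about ten times that of color.

What would that cost? For two treatments, 80% power and 5% significance, I need n = 2 × (2.8 × CV/d)² in each. With a provisional CV of 37% and d = 20%, that means 54 barrels per treatment. Even estimating one mean to ±15% would take about 26. Rerunning tubes won't rescue five barrels, because it only reduces assay noise.

Before requesting that much oak or giving up the question, I should try HPLC or the pH-differential assay. Their CVs can be 3–10% in other wines, though the evidence is thin and the gap unexplained. I'll split samples from individual barrels of our year-old Merlot, run the assays side by side, and base Friday's order on those CVs.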